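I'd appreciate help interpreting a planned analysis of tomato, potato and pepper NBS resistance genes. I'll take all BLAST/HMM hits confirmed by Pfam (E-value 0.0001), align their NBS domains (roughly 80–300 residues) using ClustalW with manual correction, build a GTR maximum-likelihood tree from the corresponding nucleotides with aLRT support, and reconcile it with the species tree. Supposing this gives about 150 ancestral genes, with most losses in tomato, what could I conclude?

Reconciliation treats every branch of the gene tree as true, so I'd first ask whether these sequences can support that. Your Pfam threshold establishes homology but admits fragments and degraded copies. An 80-residue domain supplies only 240 nucleotides to place a gene among hundreds of paralogues, and divergent copies add alignment errors and saturated third positions. Some branches will be wrong, and calculating aLRT support doesn't help unless the reconciliation uses it.

These errors don't average out. A misplaced gene is typically explained by an extra early duplication followed by losses, inflating both quantities you want. The species with the fewest recovered genes also tends to collect the most spurious losses.

Repeat the analysis with near-complete domains, let weak branches rearrange to minimise duplications and losses, and compare counts across bootstrap trees. Check apparent tomato losses against syntenic regions, including the excluded fragments.

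As planned, you could conclude only that 150 is a provisional, probably high estimate. Greater loss in tomato would be plausible, but established only if it survives those checks.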